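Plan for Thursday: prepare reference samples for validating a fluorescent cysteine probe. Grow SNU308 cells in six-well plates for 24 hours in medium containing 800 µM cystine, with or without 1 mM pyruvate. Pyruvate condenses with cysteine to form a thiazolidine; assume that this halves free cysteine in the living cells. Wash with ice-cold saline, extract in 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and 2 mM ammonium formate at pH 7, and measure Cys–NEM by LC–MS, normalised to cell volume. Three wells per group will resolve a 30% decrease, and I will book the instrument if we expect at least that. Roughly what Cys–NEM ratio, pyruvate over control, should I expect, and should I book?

Taking the halving in living cells as given, the ratio will be 0.5 only if extraction preserves the distinction between free and condensed cysteine. Your control cells enter the methanol with mostly free cysteine. The treated cells enter with half as much, plus a pool of thiazolidine that the controls largely lack. What happens to that pool decides the measurement.

The condensation is reversible. The ring opens to an imine with a free thiol, which can hydrolyse back to cysteine and pyruvate. Washing and extraction dilute the pyruvate, while NEM removes cysteine essentially irreversibly, so both pull towards release. Cold and methanol will slow this, but the extract is neutral, contains 20% water and stays in contact with NEM through processing and the autosampler queue. I would expect much of the adduct to end up as Cys–NEM. A cysteine standard or labelled internal standard would behave perfectly and reveal none of this.

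Could NEM run out first? Even half a millilitre supplies 250 nmol, against perhaps tens of nanomoles of cellular thiol per well, so it remains in ample excess. Residual medium contributes mainly cystine, which NEM does not label, and volume normalisation handles modest differences in growth. None of these restores the contrast.

If the missing half sits in the adduct, releasing just 40% of it lifts the ratio to 0.7, the limit of what you can resolve. Complete release gives about 1, and continued cystine uptake could build a combined pool that takes it higher still. The cells could thus differ exactly as you intend while the reference measurement says they don't.

Expect a ratio near 1, and don't book for this design. The risk is that NEM extraction recovers the thiazolidine-bound cysteine and erases the real decrease. I am moderately confident, since the release rate in your solvent is unmeasured, but a drop of at least 30% is unlikely.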